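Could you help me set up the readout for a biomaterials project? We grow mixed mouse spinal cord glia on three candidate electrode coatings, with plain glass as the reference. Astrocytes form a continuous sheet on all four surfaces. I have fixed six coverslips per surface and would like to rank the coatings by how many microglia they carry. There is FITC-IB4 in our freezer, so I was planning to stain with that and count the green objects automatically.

Base the ranking on Iba1, and use your lectin as a second channel. Over astrocytes, IB4 may reveal only the round, activated microglia. A coating covered in ramified cells could therefore look almost empty, while one that rounds up the same number would look crowded.

1. Titrate rabbit anti-Iba1 on spare glass cultures, beginning at 1:800 overnight at 4°C, until fine branches are visible.
2. Stain all surfaces in one batch, adding a Cy5 secondary, a nuclear dye and FITC-IB4 in buffer containing calcium.
3. Photograph ten or more random fields per culture at constant settings, keeping the green channel off while you select them.
4. Count nuclei within Iba1-positive bodies and divide by the imaged area to rank the coatings.
5. Separately report the proportion of those cells that are round and IB4-bright.

This concern rests on qualitative observations in rat cortical cultures, so its size in your system is unknown. To find out, mark the lectin-positive cells on your glass references before viewing Iba1, then work out how many round and how many branched cells you overlooked.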